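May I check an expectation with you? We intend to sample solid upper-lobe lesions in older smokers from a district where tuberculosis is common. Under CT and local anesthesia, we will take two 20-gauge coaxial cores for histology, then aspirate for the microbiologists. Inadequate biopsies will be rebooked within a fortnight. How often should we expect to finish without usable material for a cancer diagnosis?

The answer depends on how many chances you give yourselves. You have two collection methods, but success is judged on only one. When methods fail on different occasions, a generally poorer one can often deliver on the day the better one doesn't.

With cores alone, allow for about one inadequate procedure in ten. Aspiration frequently works in those very patients, so you would be rebooking people whose diagnostic cells had gone to microbiology. You would also miss some cancers behind adequate but benign cores, which your rebooking rule won't catch. Why the specimens differ is unknown, and my figures rest on retrospective experience with cytologists on site.

Send part of each aspirate in formalin for a cell block. That may bring inadequate procedures down to a few percent and roughly halve missed cancers. Remove the gun, fit a 10 mL syringe to the introducer, and aspirate before withdrawing, even after failed coring if the patient is stable. Keep culture and PCR portions sterile, fix the remainder, and act on malignancy in either specimen.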